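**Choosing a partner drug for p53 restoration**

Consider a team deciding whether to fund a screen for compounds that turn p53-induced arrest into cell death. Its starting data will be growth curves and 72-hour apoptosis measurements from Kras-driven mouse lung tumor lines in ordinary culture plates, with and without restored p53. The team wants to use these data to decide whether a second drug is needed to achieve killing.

The case for the screen depends on p53 failing to kill by itself, and monolayers alone cannot establish that. In these lines, restored p53 slows proliferation on plastic and in Matrigel, whereas apoptosis may be detected at 72 hours only in the gel. A screen could therefore pursue an effect that p53 already has.

First, grow each line on plastic and in 3:2 Matrigel and DMEM/F12. Restore p53, measure the dead fraction against vehicle within each format, and confirm apoptosis with cleaved caspase-3. Include cells lacking the p53 switch to expose toxicity from the inducer.

Laboratories disagree on this result, so a local check is necessary. At 24, 48 and 72 hours, compare the rise in caspase-positive cells in gels, washed monolayers, and monolayers with all detached cells recovered. Use monolayers if they match the gels, counting detached cells if the match depends on them, and otherwise retain both formats.

If p53 alone kills, redefine the screen to seek compounds that increase death above that baseline.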